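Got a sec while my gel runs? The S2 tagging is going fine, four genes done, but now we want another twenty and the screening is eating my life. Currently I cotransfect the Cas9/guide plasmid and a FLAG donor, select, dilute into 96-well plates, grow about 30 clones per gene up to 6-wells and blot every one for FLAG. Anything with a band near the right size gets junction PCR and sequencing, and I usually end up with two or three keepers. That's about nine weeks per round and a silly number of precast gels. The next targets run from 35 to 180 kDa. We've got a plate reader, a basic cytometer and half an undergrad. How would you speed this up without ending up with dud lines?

I'd screen by PCR at the 96-well stage and blot only the finalists. Duplicate each plate, make crude proteinase K lysates from one copy, and pair a tag primer with one outside the homology arm so leftover donor can't score. Your undergrad can run that.

Before cloning, check each selected pool by junction PCR and one blot lane, so failed guides get replaced early. Freeze the pools as backups.

Expand four to six positives per gene, sequence both junctions and the tag, then blot for size. That's roughly 100 lanes instead of 600. Include a PCR across the locus to spot untagged alleles.

Check whether your Cas9 is FLAG-tagged, since it can persist and mimic targets near 160 to 170 kDa. If so, use untagged Cas9 or include a lane of Cas9-expressing cells without donor.

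If many PCR positives don't express, add intracellular FLAG staining on the cytometer, though it can miss scarce proteins and would also detect FLAG-Cas9. Stagger the genes in batches of five.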